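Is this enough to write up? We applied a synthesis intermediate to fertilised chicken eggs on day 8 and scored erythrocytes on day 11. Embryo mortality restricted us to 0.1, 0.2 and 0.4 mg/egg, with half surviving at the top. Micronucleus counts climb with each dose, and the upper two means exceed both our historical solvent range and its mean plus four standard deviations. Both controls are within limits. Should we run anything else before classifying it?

Your counts already rise with dose and clear the historical threshold, which settles it. Strong toxicity below 1 mg/egg is a concern when micronuclei fail to increase, because the embryos may be dying before an effective dose is reached. That is when you would find a new dose range and retest with one day-9 application.

Here, survivable doses were plainly enough to reveal the damage, as they are for many genotoxins on day 8. With acceptable controls and viability, you can report the intermediate as positive in this assay without further eggs.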